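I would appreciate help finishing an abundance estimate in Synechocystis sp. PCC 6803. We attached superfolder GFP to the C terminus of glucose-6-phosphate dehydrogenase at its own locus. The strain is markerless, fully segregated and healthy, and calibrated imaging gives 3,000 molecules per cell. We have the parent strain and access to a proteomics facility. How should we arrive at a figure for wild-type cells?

First measure whether tagging changed the enzyme's abundance, which imaging calibration cannot tell you. In Synechococcus elongatus, limited evidence suggests that C-terminal mNeonGreen-3xFLAG roughly halves protein levels, so counts there are provisionally doubled. Your organism and tag need their own factor.

Grow about four cultures each of the tagged and parent strains together. Compare whole-cell lysates by mass spectrometry, normalizing the enzyme's shared native peptides to the bulk proteome. Calculate r as tagged abundance divided by parent abundance, then report 3,000 / r. Until then, label 3,000 as the tagged strain's count.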